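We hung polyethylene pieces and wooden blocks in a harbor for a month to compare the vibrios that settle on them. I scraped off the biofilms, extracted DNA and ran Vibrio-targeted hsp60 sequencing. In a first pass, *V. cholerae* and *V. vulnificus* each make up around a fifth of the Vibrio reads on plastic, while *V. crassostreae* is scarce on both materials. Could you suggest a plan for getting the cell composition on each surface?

Most people would plot read percentages and label them as composition. That would probably exaggerate *V. cholerae* and *V. vulnificus*, for which a fifth of reads can mean roughly a tenth of cells. It could also understate *V. crassostreae* severalfold. The first two carry hsp60 on each chromosome, but primer affinity may also contribute, so dividing their reads by two is not a calibration. The counted mixtures below matter most.

1. Assemble a reference from genome-derived hsp60 sequences trimmed to your amplicon, labeling both copies where present.
2. Discard off-target sequences, which may be most of the data. Start by requiring 90% identity to a Vibrio reference, since looser cutoffs can admit *Photobacterium*.
3. Assign the remaining reads to species, summing the copies.
4. Prepare even and uneven mixtures of counted cells of your main biofilm species. Put them through the same extraction, PCR and analysis as the scrapings.
5. Use the even mixture to calculate each species' efficiency, e = read share / cell share.
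6. Convert each biofilm's read shares r with p_i = (r_i/e_i) / Σ(r_j/e_j). Do this sample by sample, because inflation shrinks where efficiently amplified species dominate. For uncalibrated species, try a range of efficiencies and report the interval.
7. Check that the formula recovers the uneven mixtures, and use the leftover errors to judge uncertainty. Deeper sequencing and matching replicates cannot expose a bias that all samples share.
8. Measure total Vibrio by qPCR, since sparsely colonized pieces will yield few usable reads.

Then compare plastic with wood using the corrected shares. The rough sizes above rest on little evidence and have not been verified in field samples. Different primers, strains, cycling conditions or neighboring species could alter or even reverse them. If you cannot calibrate, label the plot as read shares and flag *V. cholerae* and *V. vulnificus* as probable overestimates.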